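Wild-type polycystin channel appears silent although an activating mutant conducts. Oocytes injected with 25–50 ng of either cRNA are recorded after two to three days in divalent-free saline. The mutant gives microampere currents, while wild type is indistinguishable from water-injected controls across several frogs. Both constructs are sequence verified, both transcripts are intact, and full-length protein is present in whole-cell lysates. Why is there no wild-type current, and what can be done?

Assuming this is PC2, you are probably recording too early. Wild type can be silent through day five yet conduct by day seven, possibly because it accumulates slowly at the surface. Inject about 90 ng and record on day seven beside same-age, water-injected controls. These conditions aren't widely established, so compare 30 to 120 ng in your first batch. Keep the mutant near 30 ng, since more can kill oocytes.

Step from −100 to +60 mV with and without 2 mM calcium, and compare the difference currents with controls. Divalent removal opens endogenous Cx38 hemichannels, so coinjecting Cx38 antisense helps considerably. Older oocytes can also leak, so check that the dominant-negative pore mutant D643K, coinjected 1:1, suppresses the current.

If it stays silent, the channel may be closed or retained in the ER, which a lysate blot cannot distinguish. Compare wild type and mutant by surface biotinylation in one batch. Start with 20 to 30 oocytes per group and 0.5 mg/mL sulfo-NHS-SS-biotin for 30 minutes on ice. Discard damaged cells, and include a no-biotin sample and a blot for an intracellular protein. Record from siblings the same day.

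- If surface levels are similar, gating is the likely limitation. There is no dependable agonist for this preparation, so fall back on F604P, or L677A/N681A if you need appreciable calcium permeation.
- If wild type is scarce at the surface, try a truncation removing the C-terminal ER retention region, such as L703X. This also removes regulatory domains, and the delivered channels may still be closed.
- If neither is detected, troubleshoot the labelling, because the conducting mutant should be there.

You can also add wild-type RNA to a fixed dose of mutant, where altered rectification or selectivity would suggest that it coassembles.

If you need the behaviour of the unmodified channel, the best fallback is patching primary cilia, with knockout cells as the control. You can screen disease variants in the activated background, provided you check surface expression for each. Confirm key results in wild type, because F604P can respond to polycystin-1 in the opposite direction.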